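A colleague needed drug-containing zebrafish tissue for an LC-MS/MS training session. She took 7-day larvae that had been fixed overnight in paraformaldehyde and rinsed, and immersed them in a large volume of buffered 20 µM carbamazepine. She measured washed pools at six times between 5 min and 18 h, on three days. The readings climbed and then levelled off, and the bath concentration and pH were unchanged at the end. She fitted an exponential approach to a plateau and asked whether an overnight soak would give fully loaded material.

Her approach is sound, and she can use the overnight soak.

A long immersion becomes misleading when uptake or elimination changes during exposure. Living larvae of this age have working livers and kidneys, and a drug such as valproate may drop to about a third of its one-hour level by morning. Reports of that behaviour are mixed, so anyone dosing live fish should check with a time course.

These larvae, however, were fixed before they met the drug. They cannot metabolize it, actively excrete it or become ill from it. Loading is governed by diffusion and partitioning into preserved tissue, and the bath was stable. A rise to equilibrium is the appropriate expectation, and the analysis can proceed normally.

1. Confirm that the extracts fall within standards prepared in the same fixed-larva matrix. Calculate tissue concentration as extract concentration × extract volume / pooled mass.

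2. Confirm that every pool received the same brief wash. A dipped and immediately washed pool will show how much signal comes from adhering solution.

3. Express the results in µM by dividing ng/g by the molecular weight, taking tissue density as 1 g/mL.

4. Fit C(t) = Css × (1 − exp(−kt)), where Css is the equilibrium concentration and k describes how quickly it is approached. Inspect the residuals and the agreement between days, as with any fit.

5. Calculate 3/k, the time needed to reach about 95% of the plateau, and choose any convenient soak longer than that. Since her readings had already flattened within the sampled period, 18 h is suitable.

There is no reason to add samples in search of a peak or to screen for metabolites. She should label the material with its measured concentration and note that the fitted constants describe fixed tissue only.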